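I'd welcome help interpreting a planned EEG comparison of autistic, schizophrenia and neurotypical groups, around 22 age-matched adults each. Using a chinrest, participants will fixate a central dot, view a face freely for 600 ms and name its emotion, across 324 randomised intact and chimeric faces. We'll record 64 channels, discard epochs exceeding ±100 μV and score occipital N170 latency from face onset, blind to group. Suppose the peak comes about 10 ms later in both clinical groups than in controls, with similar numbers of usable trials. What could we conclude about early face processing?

Provided the difference is statistically supported, you could conclude that the early neural response to faces is modestly slower, on average, in both clinical groups. That is consistent with delayed structural encoding of faces in autism and schizophrenia.

Free viewing might suggest that the groups simply looked at different features, but the timing makes that an unlikely explanation. Everyone starts on the same dot, and the N170 peaks roughly 170 ms after face onset. A first saccade typically takes around 200 ms to launch, and the new view then needs further time to reach visual cortex. Even an unusually quick saccade would be too late to contribute much. The peak therefore reflects the initial, shared fixation, however differently people explore during the rest of the 600 ms.

Age matching, blind scoring and similar trial counts further support the comparison. Report each clinical group's delay with its confidence interval. The delay would be a feature common to both groups, arising within the first fifth of a second, although its cause need not be the same in each.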